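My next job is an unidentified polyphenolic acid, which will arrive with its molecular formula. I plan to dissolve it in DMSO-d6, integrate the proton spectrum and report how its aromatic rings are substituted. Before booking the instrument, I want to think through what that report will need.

A DMSO-d6 spectrum only sets a floor on the C–H count. Salvianolic acid O keeps an aromatic and an oxymethine proton out of sight until D2O exposes them as broad singlets. Conformational exchange or trace metal salts might be responsible. If my sample happens to act similarly, I could draw one substituent too many.

So I'll check my integrals against the formula, discounting OH and COOH. Given a deficit, I'll add a few microlitres of D2O to that tube, rerun identically, and tally again, broad peaks too, before assigning any ring.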